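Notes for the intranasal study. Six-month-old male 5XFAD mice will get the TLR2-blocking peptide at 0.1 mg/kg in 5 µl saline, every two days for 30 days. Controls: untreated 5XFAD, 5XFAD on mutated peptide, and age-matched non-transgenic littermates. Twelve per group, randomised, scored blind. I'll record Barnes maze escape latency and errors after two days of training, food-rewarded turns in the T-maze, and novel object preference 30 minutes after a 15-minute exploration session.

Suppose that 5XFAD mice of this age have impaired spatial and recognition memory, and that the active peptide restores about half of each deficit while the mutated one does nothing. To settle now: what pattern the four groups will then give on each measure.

All three tasks require movement, so consider whether activity differences could produce or hide the memory pattern. The transgenic mice would have to be too slow or inactive to perform, or the peptide would have to change activity substantially. Marked motor impairment in 5XFAD generally emerges later, at roughly nine to twelve months. These mice will be about seven months old at testing and should walk and explore adequately, and there is no particular reason to expect the peptide to act as a stimulant or sedative.

The measures also differ in their dependence on speed. Barnes latency is the most sensitive, but errors count wrong holes, the T-maze scores which arm is chosen, and object preference is a proportion of each mouse's own exploration. A modest speed difference could shift latency a little, but would not produce matching changes in all of these. Motor effects should not alter the predicted order.

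The mutated-peptide group shares the handling and nasal dosing, and with an inactive peptide it should match untreated 5XFAD. Individual scores will overlap, and with twelve per group a half-sized rescue may not reach significance on every measure.

Expected group means:

| Measure | Non-transgenic | 5XFAD, active peptide | 5XFAD, untreated or mutated peptide |
|---|---|---|---|
| Barnes escape latency | Shortest | Intermediate | Longest |
| Barnes errors | Fewest | Intermediate | Most |
| Rewarded T-maze turns | Most | Intermediate | Fewest |
| Novel object preference | Clearly above 50% | Intermediate | Closest to 50% |

On every measure, non-transgenic littermates should perform best, untreated and mutated-peptide 5XFAD mice should be similarly impaired, and active-peptide mice should fall about halfway between.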